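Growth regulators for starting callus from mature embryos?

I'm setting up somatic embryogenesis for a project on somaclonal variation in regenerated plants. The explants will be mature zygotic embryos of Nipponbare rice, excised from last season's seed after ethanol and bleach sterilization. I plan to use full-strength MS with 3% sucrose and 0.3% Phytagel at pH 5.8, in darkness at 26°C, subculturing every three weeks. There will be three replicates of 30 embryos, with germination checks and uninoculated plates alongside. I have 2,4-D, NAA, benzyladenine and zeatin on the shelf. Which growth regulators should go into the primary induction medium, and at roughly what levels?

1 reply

The choice depends mostly on the tissue and genotype. In a mature rice embryo, the useful callus comes from the scutellum, which needs a strong, persistent auxin to keep dividing while normal germination is suppressed. Of your two auxins, 2,4-D does that reliably, whereas NAA tends to give more rooting. Nipponbare is a very cooperative japonica, so the extra measures used for stubborn indica varieties have little justification here.

You might wonder about adding a cytokinin, since many dicot protocols and some other grasses benefit from one. Rice scutellum generally forms embryogenic callus without it, and benzyladenine or zeatin at this stage could encourage shoot growth from the embryo axis. They become useful, along with NAA, when you withdraw the 2,4-D and move the callus into light for regeneration.

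Your basal medium could matter too, because japonica callus is often grown on N6, which has less ammonium. However, Nipponbare also responds well on full-strength MS, and your sucrose, gel, pH and dark incubation are all suitable. Last season's seed should be fine, and the germination checks will already distinguish poor viability from poor induction.

The remaining question is whether studying somaclonal variation calls for a different dose. Both 2,4-D exposure and time in culture can influence variation, but raising the concentration to provoke more of it risks browning and poorer regeneration, leaving fewer plants to study. Ordinary rice callus culture already generates variation, and a conventional dose with your fixed subculture schedule gives you an interpretable starting point.

Use 2,4-D alone at 2 mg/L, about 9 µM, in the primary induction medium. With the scutellum facing up, you should see swelling and early callus in one to two weeks, followed by compact, cream to pale yellow nodules around the first or second subculture. Carry those forward on the same medium. I am very confident in this for Nipponbare and would start all three replicates on it without a preliminary hormone screen.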